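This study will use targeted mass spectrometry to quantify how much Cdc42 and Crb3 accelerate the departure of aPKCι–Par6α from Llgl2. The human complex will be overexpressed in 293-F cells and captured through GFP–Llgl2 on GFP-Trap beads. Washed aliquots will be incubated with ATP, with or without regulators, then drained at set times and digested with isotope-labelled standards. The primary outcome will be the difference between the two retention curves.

Each data point arises from protein still on the beads when the liquid is removed, expressed as aPKC or Par6 per Llgl2 relative to time zero. All release counts, whatever caused it. Because ATP alone removes roughly 80% within minutes, untreated beads would leave little difference to measure, however precise the spectrometer.

We will therefore preload with 10 µM ADP in 10 mM MgCl2 at 16 °C. Reactions will receive 100 µM ATP, with or without 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 peptide. A pilot will compare mock and ADP preincubation at 2.5 and 15 minutes.

Why does the washed complex respond to ATP alone? Most likely its nucleotide pocket is largely empty, letting ATP bypass the slow ADP release that regulators would accelerate. That remains unproven, as added ADP might instead compete with ATP while regulators weaken the Par6–Lgl contact. Preloading is useful under both accounts.

Provided the pilot shows suppression by ADP and recovery with regulators, we will preload all aliquots and report the outcome as dissociation.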